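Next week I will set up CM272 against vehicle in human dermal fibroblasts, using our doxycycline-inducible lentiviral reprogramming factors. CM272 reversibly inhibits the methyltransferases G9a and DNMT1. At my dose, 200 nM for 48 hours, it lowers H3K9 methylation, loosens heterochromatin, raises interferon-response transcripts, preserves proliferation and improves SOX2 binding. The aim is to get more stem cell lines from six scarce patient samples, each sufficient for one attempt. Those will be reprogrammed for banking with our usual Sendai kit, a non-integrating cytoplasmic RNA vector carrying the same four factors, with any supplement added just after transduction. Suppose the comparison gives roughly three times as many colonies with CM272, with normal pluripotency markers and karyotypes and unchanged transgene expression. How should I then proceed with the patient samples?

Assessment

A threefold gain could come from faster growth, stronger factor expression or colonies that merely look reprogrammed. Preserved proliferation argues against the first, unchanged transgene expression against the second, and normal markers against the third. Normal karyotypes also ease the worry about gross damage from loosening heterochromatin. We could reasonably believe that CM272 helps in the lentiviral system, and since the factors are the same, the chromatin benefit ought to carry over.

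The delivery differs, though, and that makes the interferon response important. An integrated, doxycycline-driven cassette is transcribed by the host like its own genes, so antiviral defences have relatively little to act on. Sendai must keep copying and transcribing its RNA in the cytoplasm to supply the factors. Interferon-induced proteins such as PKR and the OAS enzymes block translation and trigger RNA degradation, which could cut that supply or kill transduced cells. Unchanged lentiviral expression would tell us nothing about this.

Might the timing protect us? Adding the drug after transduction spares entry, but the next 48 hours are when the vector is building up its copy number. The inhibition is reversible, yet antiviral proteins can outlast washout, and vector lost early may not recover. Sendai does antagonize interferon signalling, and it provokes a response of its own, so the extra induction might prove tolerable. Still, we cannot tell from these facts which effect would win. The same treatment could triple colonies in our comparison and reduce them in the patient cells, where we have no second attempt.

We should hold the six samples and first compare CM272 with vehicle using the actual Sendai kit on expendable fibroblasts, ideally from a few donors, at the intended dose and timing, counting pluripotent colonies. The risk of losing the benefit is credible, although far from certain. If the gain holds there, we use CM272 on the patient samples, and otherwise we reprogram them with the usual protocol alone.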